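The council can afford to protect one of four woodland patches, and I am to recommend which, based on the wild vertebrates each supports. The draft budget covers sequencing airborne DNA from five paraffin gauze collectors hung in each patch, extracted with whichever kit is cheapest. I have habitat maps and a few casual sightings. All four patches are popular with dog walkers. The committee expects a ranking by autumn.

The ranking will only be as sound as the species lists beneath it, so I must settle collection and extraction first. Paraffin sounds efficient, but holding dust does not guarantee amplifiable DNA. I could lose something like half the detectable taxa and end up ranking chance detections. Plenty of dog reads would hide the problem, because weak workflows still pick up domestic animals.

I will rewrite the budget for dry sterile cotton gauze with DNeasy Blood & Tissue in every patch. The kit must be specified, as much of the gain depends on it. Adhesive plate seals are no fallback, given their persistent off-target PCR products.

Each patch will get the same number of collectors, more than twelve, over the same two days. I will compare accumulation curves for wild taxa and sample further if they are still climbing. Since this pairing has had little validation across climates, I will first check it against equally large paraffin pieces, assigning kits randomly. My report will explain that failing to detect an animal does not show it is absent.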